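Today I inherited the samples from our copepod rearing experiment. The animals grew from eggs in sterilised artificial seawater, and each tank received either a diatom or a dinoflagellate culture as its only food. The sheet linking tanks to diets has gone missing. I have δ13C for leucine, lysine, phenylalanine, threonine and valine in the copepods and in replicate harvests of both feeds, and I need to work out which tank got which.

My first thought is whether these five compounds can distinguish the foods in question. Isoleucine is absent, and that matters when diatoms must be told from prasinophytes, as in a comparison of reef and offshore feeding. Those two can overlap on precisely this panel, although they stay apart when lysine is the one left out.

These copepods never encountered prasinophytes, though. The water was sterilised, and the only candidates are a diatom and a dinoflagellate. The troublesome pair is not part of my question, so I can carry on with the measurements I have.

For every feed and animal sample, I will calculate the mean of the five values and subtract it from each. The centred values sum to zero, so four columns carry all the information. I will train a two-class linear discriminant model on the feed harvests and run the ordinary leave-one-out validation. Then I will classify the copepods, make sure they lie reasonably near their assigned feed, and enter the inferred diet beside each tank number.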